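Stray cell vesicles in a preparation of virus-like particles can capture nearly all the dye meant for those particles, despite being outnumbered. Bulk fluorescence then greatly exaggerates how well the intended particles are labelled. What I take from this reading is that a small population can dominate a signal attributed to something else.

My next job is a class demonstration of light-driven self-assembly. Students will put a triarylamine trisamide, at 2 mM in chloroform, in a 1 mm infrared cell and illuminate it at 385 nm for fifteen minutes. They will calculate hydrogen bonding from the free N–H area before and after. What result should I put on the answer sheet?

They too will be attributing a pooled signal to one population, so I should ask what else is in the cell. Their lost absorbance matches the fluorescence, stacks match the intended particles, and photogenerated radical cations match the vesicles. There is a twist that I couldn't get from the analogy: a few percent of radicals change the spectra of several times as many molecules, apparently by mixed-valence association. I expect apparent bonding to climb even if stacking barely changes, and taking off the radical percentage won't fix it.

The sheet will read: "Bonding was X% before irradiation and at most Y% afterwards. These data alone establish no increase." I'll have students label the 3200 and 1566 cm⁻¹ bands as oxidised species. To claim assembly, they will need more growth at 3290 and 1655 cm⁻¹ than in a matched dark cell, plus structural evidence such as scattering.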